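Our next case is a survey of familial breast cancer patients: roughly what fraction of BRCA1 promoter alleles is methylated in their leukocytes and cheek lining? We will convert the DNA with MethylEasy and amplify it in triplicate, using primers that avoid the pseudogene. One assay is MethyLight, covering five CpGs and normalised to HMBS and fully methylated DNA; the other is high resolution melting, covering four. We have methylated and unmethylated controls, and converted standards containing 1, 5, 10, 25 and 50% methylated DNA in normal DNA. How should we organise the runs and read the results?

Let's start with what conversion gives us: methylated templates stay richer in C, so the two forms may amplify unequally. Even a twofold bias would matter if we read fractions straight from the melt signal. But our standards undergo the same conversion and amplification, so reading against them absorbs that bias. MethyLight also has its own reference, providing a separate check.

Next, we consider the bottom of the range. Roughly 10 ng of DNA contains 3,000 copies, so 1% is only 30 methylated copies before conversion losses. That is workable, but much lower levels will become erratic. We should also run the normal diluent DNA alone to confirm that it contributes no appreciable signal.

Finally, partly methylated alleles may escape MethyLight while producing intermediate melting profiles. That would affect individual discordant samples, which we can sequence, without undermining the survey.

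So we go ahead, placing each patient's two tissues on the same plate in triplicate at matched input, with all standards, both controls and a water blank. For MethyLight, we divide the sample's BRCA1/HMBS ratio by that of fully methylated DNA, multiply by 100 and check recovery against the standards. For melting, we bracket each normalised curve between standards, such as 5–10%. We report each tissue separately, treating agreement between assays as a sound approximate allele fraction and reproducible signals below the lowest standard as detected below 1%. Most patients will probably be negative or very low, with a minority showing clear mosaic methylation.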